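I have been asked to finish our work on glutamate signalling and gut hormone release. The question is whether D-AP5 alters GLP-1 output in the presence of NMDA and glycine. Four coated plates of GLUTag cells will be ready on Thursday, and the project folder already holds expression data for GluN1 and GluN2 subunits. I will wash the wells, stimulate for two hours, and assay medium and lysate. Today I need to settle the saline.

The standard choice is Mg²⁺-free saline to unblock the channel, and its weakness is that established primary crypts can quickly lift off in it, even with calcium present. With crypts, I would retain Mg²⁺ until a pilot showed that they stayed attached with less. My plates hold GLUTag cells, though, which maintain normal viability and basal secretion without it. I will therefore make the Mg²⁺-free saline as usual, run vehicle and D-AP5 with and without NMDA plus glycine, and express release as a percentage of total GLP-1.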